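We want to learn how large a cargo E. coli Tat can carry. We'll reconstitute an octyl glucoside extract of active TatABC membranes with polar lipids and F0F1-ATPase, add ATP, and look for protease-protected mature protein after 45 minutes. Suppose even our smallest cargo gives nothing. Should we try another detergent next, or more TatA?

First ask what the preparation leaves out. Parts lost in making a system tractable may be the ones that bring its participants together, so a real activity vanishes. Bcl-xL trimmed of its membrane anchor stays folded but can stop inhibiting a calcium channel, possibly because the anchor positions it.

Your missing part would be MPIase, a glycolipid that appears to recruit precursors and is probably recovered poorly on reconstitution. Without it, every cargo will look too large.

Keep the octyl glucoside, and expect little from extra TatA. Even an extract of active membranes needs MPIase added back. Fuse in liposomes containing purified MPIase and diacylglycerol by three rounds of freezing, thawing and sonication, aiming for each at about 5% of final phospholipid. Then retest the smallest cargo, counting protected precursor too, because transported protein may keep its signal peptide.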